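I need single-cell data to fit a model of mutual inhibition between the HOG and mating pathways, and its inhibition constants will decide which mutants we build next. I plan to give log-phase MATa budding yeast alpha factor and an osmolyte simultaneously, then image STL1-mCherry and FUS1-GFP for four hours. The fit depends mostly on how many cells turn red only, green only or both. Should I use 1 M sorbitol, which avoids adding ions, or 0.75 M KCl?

Use 0.75 M KCl, added together with 10 µM alpha factor. At that pheromone dose, 1 M sorbitol kills about a third of cells within two hours, while the KCl recipe gives about fivefold less death.

This matters for your fit because a dead cell may never turn green, and death can produce a spurious red signal. Such a cell lands in your red-only class. The model would interpret it as strong inhibition of mating, and you could end up building mutants to explain dead cells.

Here is how to collect the data:

1. Copy the KCl recipe before varying its parts. It differs from the sorbitol recipe in both chemistry and strength, roughly 1.4 versus 1.1 Osm, and the cause of the survival difference is unresolved.
2. Measure viability under the combined treatment. Stain samples with 0.01% (w/v) methylene blue before addition, at two hours and at four hours, and score blue cells as dead. Repeat this for each mutant, since the rates may not carry over between strains.
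3. Exclude dead cells independently of both reporters, for example by staining the tracked field after the final fluorescence image. Don't filter on missing GFP, because osmotic stress delays its induction in living cells too.
4. Give reporter-free cells the same treatment and image them unstained with your mCherry settings. Any new red signal there is an artifact.
5. If death is high, compare no osmolyte, 1 M sorbitol and osmotically matched KCl, about 0.6 M, each with and without pheromone. Excess death only in sorbitol plus pheromone supports an osmolyte-specific interaction. Similar death with one stimulus alone points to that stimulus. Equally high death in both combinations argues against an effect specific to sorbitol.

Then recalculate your reporter classes among living cells, report the dead fraction alongside them, and fit the model to those corrected classes.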